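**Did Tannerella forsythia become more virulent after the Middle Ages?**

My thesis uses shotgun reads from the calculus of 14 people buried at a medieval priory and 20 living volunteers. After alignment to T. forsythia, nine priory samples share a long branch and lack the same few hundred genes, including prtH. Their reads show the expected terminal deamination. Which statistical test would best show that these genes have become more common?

**Best answer:** Before testing, find out which species those nine contain. A long branch with shared gaps suggests *Candidatus* Tannerella abscondita. This sister species is frequent in ancient calculus, aligns to *T. forsythia*, and lacks prtH and forsylisin. Deamination supports the DNA's age but cannot identify its owner.

Run a de novo assembly for each person, bin the contigs, and retain bins with completeness of 50% or more and contamination below 10%. Combine them with old and recent genomes from throughout the genus, including unnamed ones. Group everything at 95% average nucleotide identity, and verify the groups with trees from both universal and species-derived markers. Missing genes alone must never decide the label.

Next, remap against all group representatives together, flag mixtures, and annotate the genomes uniformly. Verify absences with reads, because forsylisin assembles unreliably.

You can then compare priory and living frequencies within each species, using Fisher's exact test if enough genomes remain. If the rise disappears, it came from which species you sampled. True *T. forsythia* already carried both genes in ancient times.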